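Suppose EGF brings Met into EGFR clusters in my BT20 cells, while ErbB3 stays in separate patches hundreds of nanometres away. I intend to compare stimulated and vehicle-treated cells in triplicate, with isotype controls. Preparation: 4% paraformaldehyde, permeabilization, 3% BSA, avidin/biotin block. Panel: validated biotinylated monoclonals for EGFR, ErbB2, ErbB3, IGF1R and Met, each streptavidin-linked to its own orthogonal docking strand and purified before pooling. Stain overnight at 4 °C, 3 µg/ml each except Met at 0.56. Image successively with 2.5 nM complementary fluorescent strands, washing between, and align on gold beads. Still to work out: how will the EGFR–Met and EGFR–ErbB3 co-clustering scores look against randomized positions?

Let's start with what a localization reports: an imager has paused on a docking strand. We infer the receptor from the chain of strand, streptavidin and antibody. If Met never joined EGFR, could anything still put both signals in one place?

We could have an antibody or imager binding the wrong target, or imager surviving a wash. To mislead us, that would have to supply a substantial share of a channel's clustered signal. With validated monoclonals, orthogonal strands and blocked endogenous biotin, that is unlikely. Imagers also unbind within seconds and wash away, while stray binding mostly gives scattered events.

We could also scramble the labels in the pooled stain. But biotin leaves streptavidin very slowly at 4 °C, and purification removes free components, so overnight strand exchange should be slight. Bridging between conjugates needs both vacant streptavidin sites and accessible antibody biotins, and would have to involve much of the pool to dominate. It would also reveal itself by putting ErbB3 with EGFR and mixing channels even in vehicle cells. Nothing given points to that.

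Finally, we use about fivefold less Met antibody. That is still roughly 4 nM overnight, reasonable for a good monoclonal. Incomplete labelling would reduce the number of mixed clusters we detect, but it applies to both treatments, and randomizing the observed positions accounts for the lower count.

So we expect EGFR–Met co-clustering to rise clearly above the randomized baseline with EGF, and above vehicle. EGFR–ErbB3 should show no enrichment, sitting at or below random, and below it if the patches really exclude each other. We should randomize within the cell footprint and score at distances well under the patch separation. Had Met not been recruited, its normalized score would have stayed near the vehicle value.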